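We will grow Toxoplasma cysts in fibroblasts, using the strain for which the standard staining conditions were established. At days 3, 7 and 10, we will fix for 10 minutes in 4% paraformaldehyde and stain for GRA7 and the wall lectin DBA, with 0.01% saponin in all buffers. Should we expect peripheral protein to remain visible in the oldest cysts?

Long exposure to a solubilising agent invites concern, because it can wash away a weakly held target. Mature cysts lose GRA5 this way and appear to have moved it inward. That protein needs a 10-minute pulse, with separate coverslips for young walls. The error requires a susceptible protein, however, and GRA7 tolerates continuous saponin under your conditions. Expect its peripheral signal to persist, and proceed as drafted.

1. Quench the fixative with 0.1 M glycine.
2. Block for 30 minutes at room temperature with 0.01% saponin.
3. Keep saponin present for antibodies, lectin and washes.
4. Score peripheral GRA7 against the DBA wall at each age.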